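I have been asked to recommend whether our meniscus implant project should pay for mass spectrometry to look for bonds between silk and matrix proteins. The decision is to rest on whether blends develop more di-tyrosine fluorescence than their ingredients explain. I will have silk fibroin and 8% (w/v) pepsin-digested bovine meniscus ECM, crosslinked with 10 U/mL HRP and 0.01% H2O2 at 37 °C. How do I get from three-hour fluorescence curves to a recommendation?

Any apparent excess depends on what I credit to ECM. With both reagents, this digest fades for about ten minutes before rising slightly, and extra peroxide deepens the fade. A time-zero baseline or no-peroxide blank misses that loss, so I could end up assigning ECM a negative contribution.

I'll run 8% ECM alone with both reagents beside matching silk and blend wells. I'll zero ECM at the bottom of its dip, and zero the others at their first readings. Then I'll calculate blend minus (silk plus ECM). No accuracy comparison backs this choice of zero, and it drops any crosslinking during the dip, so the size of the drop goes in my report too.

Re-zeroing lifts the sum. A deficit within that drop could be a dip hidden under silk's signal, so it wouldn't justify abandoning the search. A slight excess occurs in some ECM-rich blends, unexplained, and wouldn't demonstrate shared bonds.

I'll present the comparison and recommend paying for direct chemical analysis if the project needs to claim silk–ECM bonds.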